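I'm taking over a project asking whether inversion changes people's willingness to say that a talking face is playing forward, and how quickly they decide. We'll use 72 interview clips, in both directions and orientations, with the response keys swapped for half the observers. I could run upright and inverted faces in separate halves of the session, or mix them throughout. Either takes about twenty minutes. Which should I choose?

A preference for the dominant hand is the familiar threat to a bias measure, but swapping keys balances that out.

My habit is to mix, since that spreads practice evenly. Yet this factor is impossible to miss, and it has a natural and an unnatural level, just as the response does. When two such contrasts vary together from moment to moment, observers may map one onto the other. They may also be thrown briefly each time the irrelevant one flips.

In my task, the tempting map is upright to "forward" and inverted to "backward", and the disruption seems to fall mainly on inverted trials. Those would hit precisely my two outcomes. I could end up announcing that inversion makes people slower and less willing to say "forward", when I had arranged for that myself.

Interleaving these faces can indeed yield criterion and reaction-time differences that aren't seen under blocking, whereas the upright sensitivity advantage shows up either way. Association and switching are probably responsible, but the evidence is too slight to be sure, or to promise that blocking removes every trace.

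Separate halves it is, and I'll handle practice by counterbalancing. Half the observers will start upright and half inverted, changing only at the midway break. Each half will hold the same 72 forward and 72 backward trials in a fresh random order, with responses taken after the clip ends. I'll analyze criterion and log reaction time alongside d′, test each criterion against zero in case an overall "forward" preference persists, and check whether the orientation effect differs between the two orders.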